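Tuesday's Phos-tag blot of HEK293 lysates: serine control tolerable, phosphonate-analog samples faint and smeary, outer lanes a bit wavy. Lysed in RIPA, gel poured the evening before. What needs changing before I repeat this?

Change the sample preparation first, since salt, detergent and any EDTA in RIPA distort Phos-tag lanes. Precipitate your remaining lysates with methanol and chloroform, redissolve in EDTA-free Laemmli buffer, and fill spare wells with the same buffer. Omit the prestained ladder, which warps neighbouring lanes.

The faintness probably reflects poor transfer of shifted protein, low amber suppression, or both. Wash the gel three times for 10 minutes in transfer buffer with 10 mM EDTA, then once without, and wet transfer the whole resolving gel to PVDF. Blot the same samples from an ordinary gel too. If they are faint there, enrich by immunoprecipitation rather than loading more lysate.

Pour manganese gels fresh, and run them cool. If your run was timed for phosphoserine, shorten it, since the CH2 analog can run much higher and turn diffuse on long runs. Try 100 to 120 minutes at 25 mA on an 8% gel, adjusting for your protein. If smearing persists, try 25 µM Phos-tag or zinc Bis-Tris gels, which also keep better.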